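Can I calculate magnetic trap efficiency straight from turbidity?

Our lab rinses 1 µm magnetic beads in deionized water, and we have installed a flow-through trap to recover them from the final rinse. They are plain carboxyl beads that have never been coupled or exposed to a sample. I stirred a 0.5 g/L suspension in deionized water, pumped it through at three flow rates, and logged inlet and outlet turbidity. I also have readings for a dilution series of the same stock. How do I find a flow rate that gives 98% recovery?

Yes, the ordinary turbidity calculation suits your system.

Testing in water becomes misleading with RNA-loaded oligo(dT) beads. Those can form agglomerates of roughly 3–6 µm within minutes in stirred water, although they remain essentially single in high-salt binding buffer containing SDS. The agglomerates give less turbidity per gram and are captured more easily, which flatters the separator. You have plain carboxyl beads with nothing bound, and these stay single in water. Water is also the liquid from which you need to recover them, so use the data you have.

1. Subtract the water blank from all your readings.
2. Plot the dilution series against bead concentration and fit the linear range. Use that calibration to convert inlet and outlet readings to g/L. Any sample above the range needs to be diluted and read again.
3. Shift the outlet record to allow for transit between the sensors. The delay is the intervening liquid volume divided by the flow rate.
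4. For each flow rate, plot C_out/C_in against the volume processed. Capture efficiency at any moment is 1 − C_out/C_in, and a sustained rise in the outlet concentration shows that the trap is filling.
5. Calculate the escaped mass by summing C_out × Q × Δt, where Q is the flow rate and Δt is the logging interval. Calculate the mass fed in the same way from C_in. Cumulative capture is 1 − (escaped mass/mass fed).
6. Choose the fastest flow that keeps cumulative capture comfortably above 98% over a full batch. If none does, slow the pump or empty the trap more often.
7. Repeat the run at that setting, remove the field, flush out the beads and measure how much you get back. This confirms that the captured beads can actually be recovered.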